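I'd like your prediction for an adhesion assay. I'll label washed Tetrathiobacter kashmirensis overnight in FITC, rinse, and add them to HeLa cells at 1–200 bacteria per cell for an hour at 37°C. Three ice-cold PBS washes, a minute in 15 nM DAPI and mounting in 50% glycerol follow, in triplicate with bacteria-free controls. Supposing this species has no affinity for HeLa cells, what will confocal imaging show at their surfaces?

The step most likely to change the bacteria is the overnight labelling. FITC reacts with surface amines, replacing positive charges with a negatively charged, somewhat hydrophobic dye, so it could alter stickiness or encourage clumping. To create a false positive, though, it would have to produce attachment that survives three washes. HeLa surfaces are also negatively charged, and the cells are poor phagocytes, so general adhesion caused by the label is unlikely. Residual dye could tint the cells, but after rinsing this should be at most a diffuse haze, easily distinguished from bacteria.

Incomplete washing matters most at 200 bacteria per cell. Even 0.1% carryover would leave roughly one bacterium per five cells, and your bacteria-free controls won't measure that. However, only part of the inoculum will reach the monolayer in an hour, and leftovers should be scattered over glass and cells alike. Mimicking real adhesion would take several bacteria per cell, concentrated on the membranes, which ordinary washing is unlikely to leave.

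You don't mention fixation, and 50% glycerol will draw water from living HeLa cells and distort their outlines. A minute in 15 nM DAPI may also stain intact cells only faintly. These effects could make the surface harder to locate, but they come after unbound bacteria have been removed and won't create a bacterial coat. A brief formaldehyde fixation after washing, buffered glycerol and a transmitted-light image would help.

I expect essentially bare HeLa surfaces, much like the bacteria-free controls, with blue, possibly dim, nuclei and no green rim or consistent surface clusters. An occasional green bacterium or clump may remain, mostly at the highest doses, with no preference for cells over the surrounding glass.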